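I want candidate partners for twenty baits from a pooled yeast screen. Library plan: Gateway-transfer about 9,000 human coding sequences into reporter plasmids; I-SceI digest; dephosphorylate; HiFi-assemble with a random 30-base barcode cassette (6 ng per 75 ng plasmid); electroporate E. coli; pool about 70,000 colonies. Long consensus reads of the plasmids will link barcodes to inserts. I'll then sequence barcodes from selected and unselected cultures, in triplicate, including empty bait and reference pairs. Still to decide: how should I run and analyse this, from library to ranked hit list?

Everything depends on the barcode lookup table, so I first wonder whether one barcode could point to several proteins. Thirty random bases give about 10^18 sequences, and 70,000 clones make about 2.5 billion pairs, so the chance of any duplication is roughly two in a billion. Even badly biased synthesis leaves that negligible. A few sequencing errors won't turn one barcode into another, and long plasmid reads show the linkage directly, so I can simply discard the occasional ambiguous assignment.

Coverage is a more practical limit. I have about eight clones per coding sequence, which would miss only a handful in an even pool. Transfer and growth will favour short inserts, so I expect more gaps than that, but mapping will identify them. They cost me candidates without undermining those I find.

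Some preys will also activate the reporter with any bait. These could dominate a raw ranking, but the empty bait and the comparison across twenty baits should expose them.

I would therefore build the library as planned, sequence it without PCR, and retain barcodes assigned unambiguously to one intact, in-frame insert. I would check each bait for autoactivation and set selection stringency with the reference pairs. For each bait, I would aim for roughly 100 yeast transformants or diploids per barcode, or seven million, maintain that coverage at transfers, and collect about 10 million reads per sample after minimal PCR. After matching reads to the table with two or three mismatches allowed, I would drop barcodes scarce in unselected cultures, calculate normalised selected-to-unselected log ratios, and combine them robustly for each prey. I would rank preys by enrichment over empty bait at about 5% false discovery, favouring agreement between independent barcodes and flagging single-barcode hits and preys enriched with many unrelated baits. The top candidates then go to fresh pairwise tests.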